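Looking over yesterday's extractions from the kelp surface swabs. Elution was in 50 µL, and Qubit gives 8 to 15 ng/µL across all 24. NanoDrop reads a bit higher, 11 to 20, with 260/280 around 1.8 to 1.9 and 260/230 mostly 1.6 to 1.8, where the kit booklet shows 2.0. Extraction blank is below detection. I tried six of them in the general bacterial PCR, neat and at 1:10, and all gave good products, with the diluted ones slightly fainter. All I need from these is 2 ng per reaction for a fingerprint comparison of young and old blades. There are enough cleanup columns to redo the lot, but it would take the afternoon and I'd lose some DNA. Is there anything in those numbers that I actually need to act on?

No, those extractions are fine, and I'd skip the cleanup.

A 260/230 of 1.6 to 1.8 is ordinary for column preps at this concentration, where a trace of kit salt or kelp polysaccharide is enough to pull the ratio down. NanoDrop usually reads above Qubit because it also picks up RNA and free nucleotides. Your PCR is the test that counts, and with meaningful inhibition you'd expect the 1:10 reactions to be stronger than the neat ones, whereas yours were slightly fainter.

Use the Qubit values to dilute an aliquot of each to 1 ng/µL in 10 mM Tris, then add 2 µL per reaction. That is about the dilution you've already shown to work, and you have at least 400 ng per sample, so there's plenty for repeats. Freeze the stocks, take the extraction blank through the PCR, and mix young and old blades across runs so that batch differences can't pass for an age effect.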